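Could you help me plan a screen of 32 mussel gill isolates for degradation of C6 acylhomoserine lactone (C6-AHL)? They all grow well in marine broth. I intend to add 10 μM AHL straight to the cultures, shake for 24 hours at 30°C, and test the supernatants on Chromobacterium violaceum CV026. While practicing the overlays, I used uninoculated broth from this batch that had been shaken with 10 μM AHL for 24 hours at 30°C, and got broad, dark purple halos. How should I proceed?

Go ahead with the incubation in broth. Direct screening fails when the medium alone wipes out the CV026 response, as seawater-based R2A and casamino acids media can. In that case the cells have to be moved into phosphate-buffered saline before they receive AHL. Your practice plates show that your broth preserves a strong halo through the whole incubation, so you have no need for that transfer.

Grow the isolates until turbid, add the AHL, and shake as planned. Carry uninoculated broth with and without AHL through the same run. At the end, check that each culture is below pH 7.5, since alkalinity inactivates AHL. Spin out the cells, load equal volumes of supernatant into 6 mm wells in the CV026 plates, and read them after 24 hours at 30°C.

With the incubated AHL control clearly purple, take absent or smaller halos as hits. Retest those with cells killed at 100°C for 15 minutes, where continued halo loss would suggest adsorption or heat-stable activity. Then confirm depletion by liquid chromatography with mass spectrometry.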